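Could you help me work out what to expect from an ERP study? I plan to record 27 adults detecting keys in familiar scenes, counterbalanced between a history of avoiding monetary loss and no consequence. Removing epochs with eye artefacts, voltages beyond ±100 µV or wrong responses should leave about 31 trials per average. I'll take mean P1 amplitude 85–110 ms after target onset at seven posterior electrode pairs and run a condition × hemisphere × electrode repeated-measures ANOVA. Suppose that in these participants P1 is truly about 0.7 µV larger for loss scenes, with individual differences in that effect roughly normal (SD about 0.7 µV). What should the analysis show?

Your 0.7 µV starts at the scalp mixed with much larger background EEG. Rejection removes blinks, large excursions and errors, which costs trials but should preserve the effect if losses are similar across conditions. The 85–110 ms mean then keeps whatever falls inside the window, without the noise bias of peak picking. The condition main effect pools all fourteen sites, so it would be diluted only if some carry little of the difference.

Could one extreme value create or distort it? A stray 50 µV trial shifts a 31-trial average by 1.6 µV, but the group mean by only 0.06 µV. Even a participant three standard deviations out shifts that mean by about 0.08 µV. With roughly normal individual effects, neither is a serious threat.

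What averaging leaves behind matters more. If your 0.7 µV SD describes the measured differences, the standard error is 0.135 µV, giving F(1,26) near 27. If it describes only true differences, trial noise adds to it. Assuming roughly 4–6 µV of single-trial noise after pooling sites, the observed SD becomes about 1.2–1.7 µV.

You should expect a main effect of condition, with P1 about 0.7 µV larger for loss scenes, and nothing you've supposed requires an interaction with hemisphere or electrode. Allowing for trial noise, I'd plan on F(1,26) of roughly 5–9 and about 55–80% power. Significance is the likelier outcome, and retaining more trials would make it more secure.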